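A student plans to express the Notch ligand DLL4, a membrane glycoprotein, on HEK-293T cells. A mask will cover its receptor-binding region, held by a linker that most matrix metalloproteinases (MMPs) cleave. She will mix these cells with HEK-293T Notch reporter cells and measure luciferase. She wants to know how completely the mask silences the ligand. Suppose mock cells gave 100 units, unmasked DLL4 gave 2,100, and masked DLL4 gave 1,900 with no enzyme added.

Question 1. How large is the leak, and would it condemn the mask?

Leak is (undigested − mock)/(unmasked − mock), here 1,800/2,000, or 90%. It would not condemn the mask, because HEK-293T makes MMPs that cut broadly cleavable linkers and can unmask nearly all the activity.

Question 2. How can she tell poor masking from cleavage?

Not every lab sees the same result, so she should test her own cells. Beside the unmasked and undigested constructs, she needs one with a 3C protease linker of equal length, all at equal expression. Digestion must make both masked forms active. If the 3C form also leaks, the mask needs work. If it stays quiet, the cells are cutting the MMP linker.

Question 3. If the 3C form stays quiet, what should she change?

She should first titrate marimastat through expression and coculture, removing it for any deliberate digestion. This inhibitor lowers background without abolishing it. Reporter cells also activate masked material, so if the remainder is too high, she should delete MMP-2, -11, -15, -16 and -17 in both populations.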